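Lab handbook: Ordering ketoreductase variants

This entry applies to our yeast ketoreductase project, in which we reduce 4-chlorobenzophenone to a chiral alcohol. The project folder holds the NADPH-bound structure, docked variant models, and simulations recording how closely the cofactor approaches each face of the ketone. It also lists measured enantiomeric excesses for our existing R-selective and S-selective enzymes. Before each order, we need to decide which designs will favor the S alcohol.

1. Reject nothing on unvalidated counts of reactive poses. This carbonyl carries two aryl rings, whose crowding and conjugation change as hydride transfers. Classical simulations miss that stage however long they run.
2. Build a 300–350 atom cluster containing ketone, nicotinamide, catalytic residues and pocket lining, because the surroundings create the preference. Assign mechanistic protonation states, cap with hydrogens, and freeze selected boundary atoms.
3. Optimize the reactant and the transition states for both faces with B3LYP-D3(BJ)/6-31G(d,p). This step matters most, since their energy difference sets selectivity.
4. Calculate frequencies, zero-point energies and SMD solvation (dielectric 4) at that level. Add both corrections to 6-311+G(2d,2p) single points, because small gaps need refined energies.
5. Estimate ee ≈ tanh[(E(R) − E(S))/2RT], so that positive values favor S.
6. Test both energies and counts against our characterized enzymes before ranking designs, because the limited evidence comes from epoxide hydrolysis. Require correct reversals, and call gaps within the error ties.
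7. Order designs with large positive gaps and modest barriers, since selectivity does not guarantee turnover.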